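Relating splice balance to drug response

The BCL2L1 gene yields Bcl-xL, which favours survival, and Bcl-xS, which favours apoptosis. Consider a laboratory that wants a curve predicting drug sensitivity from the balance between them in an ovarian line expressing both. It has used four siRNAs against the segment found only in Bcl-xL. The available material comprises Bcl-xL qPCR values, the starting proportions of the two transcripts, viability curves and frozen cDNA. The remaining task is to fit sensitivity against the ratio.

The denominator of this ratio has been measured only at baseline. Carrying that value forward assumes that Bcl-xS stays at 100% because it lacks the target segment. Yet an isoform-specific siRNA often moves a sibling reproducibly, in a direction that varies with the siRNA. Although usually smaller than the target's change, this movement can reorder the points along the curve. Establish each ratio before fitting.

1. Keep the four siRNAs separate. Include a non-targeting control, an independent control transfection to show noise, and a pool against both isoforms. Add a Bcl-xS knockdown if its junction permits one.
2. Measure Bcl-xL, Bcl-xS and a shared region in every sample, beginning with the frozen cDNA. This step matters most.
3. Convert the readings to levels relative to control with 2^(−ΔΔCt). Call Bcl-xL T and Bcl-xS S. Multiply the baseline ratio by T/S to obtain the new ratio. A hypothetical T of 0.4 halves the ratio when S is 0.8, but cuts it to a third when S is 1.2.
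4. Complete three independent transfections, accepting sibling shifts that recur beyond control variation.
5. Confirm that the shared region approximates fT + (1 − f)S, where f is Bcl-xL's baseline fraction of the gene's transcripts.
6. Keep siRNAs that reduce Bcl-xL absolutely and relative to Bcl-xS. Classify roughly equal falls as whole-gene knockdown.
7. Plot sensitivity against T, S and T/S. A response that persists whichever way Bcl-xS moves, and differs from Bcl-xS knockdown, supports a role for Bcl-xL loss. Other patterns leave sibling changes or off-target effects open.

Sibling shifts are documented for a small number of genes, with no established numerical range or proven cause. Some siRNAs will leave Bcl-xS unchanged, but only measurement can identify them.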